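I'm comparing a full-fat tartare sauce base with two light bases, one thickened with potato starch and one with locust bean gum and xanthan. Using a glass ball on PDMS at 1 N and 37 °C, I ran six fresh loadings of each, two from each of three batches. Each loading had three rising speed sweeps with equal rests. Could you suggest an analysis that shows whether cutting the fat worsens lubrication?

Answer that question at each stage of working. Sweep 1 describes almost undisturbed sauce, whereas sweeps 2 and 3 describe what shear and warmth have made of it. Light bases can catch up with full-fat ones after a single sweep, so the common practice of throwing the first away could leave you reporting no penalty where one exists.

Group your data by sauce, sweep number and speed. Take the mean and standard deviation of the six values in each group, and use the three batch means when testing recipe differences. Overlay the sauces against log speed, giving each sweep its own plot. Look closely at the slow boundary peak, where your thickeners may differ most. There, calculate (μ₁ − μ₃)/μ₁ for each loading to see whether the light bases change more.

Finally, inspect the run order. An initial high that comes back with new sauce on cleaned pins cannot be explained by permanent wear. If it appears only with unused pins, conditioning is the likelier cause, and excluding it is reasonable.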